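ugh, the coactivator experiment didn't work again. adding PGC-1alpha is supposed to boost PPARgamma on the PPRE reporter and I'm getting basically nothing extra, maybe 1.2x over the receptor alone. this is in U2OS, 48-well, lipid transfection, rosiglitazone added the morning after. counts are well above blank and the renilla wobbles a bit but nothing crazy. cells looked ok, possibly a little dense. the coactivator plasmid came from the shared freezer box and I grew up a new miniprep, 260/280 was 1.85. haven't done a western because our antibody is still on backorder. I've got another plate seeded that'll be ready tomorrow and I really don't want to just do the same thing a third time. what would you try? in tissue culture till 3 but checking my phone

I'd suspect the freezer box plasmid first, since 260/280 says nothing about identity. After 3, run a diagnostic digest and send it for whole-plasmid sequencing. If you can, borrow a proven prep for tomorrow.

The next suspects are a reporter already maxed out by receptor plus rosiglitazone, then too little coactivator. Tomorrow's plate can separate these:

- Run everything with DMSO and with 1 µM rosiglitazone. PGC-1alpha can bind PPARgamma without ligand, so the boost may be clearer in DMSO.
- Drop the receptor to about 10 ng per well, with 100 ng reporter and 5 ng Renilla. Include your old dose and a no-receptor control.
- Try 0, 25, 75 and 150 ng PGC-1alpha, since it's short-lived. Balance with empty vector.
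- Add a positive control if available, such as ERRalpha with an ERRE reporter.

Transfect at 70 to 80% confluence, reseeding if it's overgrown. Also check your old raw counts, because PGC-1alpha can raise Renilla and cancel its own effect.

A boost only at low receptor or in DMSO means saturation. No rosiglitazone response points to the receptor, reporter or drug. If rosiglitazone works but PGC-1alpha does nothing anywhere, replace the plasmid, or try 293T if the sequence is right. And if it's tagged, you can blot for the tag without waiting for your antibody.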